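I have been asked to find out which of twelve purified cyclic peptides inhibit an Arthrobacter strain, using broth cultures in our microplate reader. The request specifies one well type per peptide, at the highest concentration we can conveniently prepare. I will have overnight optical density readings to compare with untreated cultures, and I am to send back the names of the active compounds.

I could wrongly write off an antibiotic by testing only the top concentration. In agar wells, one cyclic peptide inhibits at a low dose but gives no zone at tenfold more. The cause is unknown, and it isn't established in broth, so I need to check directly.

I'll dilute each stock across several orders of magnitude, keeping volume and solvent constant, with triplicates and solvent controls. If inhibition weakens higher up, I'll add intermediate concentrations and report both ends of the active range. I'll list as inactive here only peptides that fail throughout.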